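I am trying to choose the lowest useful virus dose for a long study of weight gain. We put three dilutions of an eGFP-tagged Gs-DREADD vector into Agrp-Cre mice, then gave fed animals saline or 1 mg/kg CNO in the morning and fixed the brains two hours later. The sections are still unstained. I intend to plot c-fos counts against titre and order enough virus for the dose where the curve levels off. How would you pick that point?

What stands out is that your receptor signals through Gs in AgRP neurons. There it can phosphorylate CREB and increase eating for days without detectably inducing c-fos, unlike a Gq receptor. Your curve could be flat across perfectly effective titres, pushing you towards needlessly high expression.

Build the curve from phosphorylated CREB (pCREB). Immunostain eGFP alongside it, because working receptor levels may be invisible by native fluorescence. For every mouse, compute 100 × (cells with both labels)/(eGFP-positive cells), then subtract the saline mean for that titre. Record the number of eGFP cells too, since a high percentage can conceal poor coverage.

Choose the lowest titre at which both coverage and the pCREB response approach their plateaus. Confirm it with reporter-only CNO controls and three days of food measurements. Size the confirmatory histology at roughly 16(σ/Δ)² + 1 mice per group, using your pCREB difference, Δ, and between-mouse standard deviation, σ.

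Stain a spare series for c-fos as well. The evidence is sparse, and stronger expression might induce it, but its absence should not disqualify a titre.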